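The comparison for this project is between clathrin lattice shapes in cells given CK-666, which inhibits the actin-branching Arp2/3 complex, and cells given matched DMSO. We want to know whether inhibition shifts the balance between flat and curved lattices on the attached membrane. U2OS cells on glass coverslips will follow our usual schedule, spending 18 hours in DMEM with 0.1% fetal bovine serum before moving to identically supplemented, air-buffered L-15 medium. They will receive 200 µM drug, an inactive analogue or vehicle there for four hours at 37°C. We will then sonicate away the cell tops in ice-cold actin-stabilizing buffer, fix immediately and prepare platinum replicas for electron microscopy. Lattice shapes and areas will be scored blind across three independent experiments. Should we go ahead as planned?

CK-666 binds reversibly and leaves some Arp2/3 activity, which could matter because each new branch provides a filament for further branching. Strong growth factor signaling might then sustain networks despite the drug. Your conditions work against that, however. Eighteen hours in 0.1% serum lowers the stimulus, the identically supplemented L-15 avoids a fresh serum pulse, and little protein is present to bind the compound. At 200 µM, you are well above the half-inhibitory concentration, and four hours allows existing branches to turn over many times.

That dose and duration raise the opposite possibility of effects beyond Arp2/3. L-15 supplies galactose and pyruvate in place of glucose, so cells rely more on respiration, and any mitochondrial stress could have a larger effect on ATP and hence on clathrin turnover. But I have no firm reason to expect serious energy depletion from this treatment. All groups share the medium, and the inactive analogue offers a reasonable, though imperfect, control for nonspecific chemistry.

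Low serum can itself alter the starting mix of flat and curved lattices by reducing receptor stimulation. Constitutive endocytosis continues, though, and glass supports flat lattices, so both forms should be available to shift. With matched vehicle, starvation sets the conditions under which your answer holds without creating a difference between groups.

Unroofing is also imperfect, since sonication can remove deeply curved pits, and weakened actin might change which ones survive. Flat lattices and shallow domes are broadly attached to the membrane, so they should be much less vulnerable. Your area measurements will help distinguish real expansion of flat lattices from mere loss of pits, while cold buffer and immediate fixation leave little time for remodeling after the drug is washed away.

On balance, I am fairly confident that none of these risks undermines your comparison. With both controls, blind scoring and three independent experiments, you can go ahead with the protocol as it stands.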